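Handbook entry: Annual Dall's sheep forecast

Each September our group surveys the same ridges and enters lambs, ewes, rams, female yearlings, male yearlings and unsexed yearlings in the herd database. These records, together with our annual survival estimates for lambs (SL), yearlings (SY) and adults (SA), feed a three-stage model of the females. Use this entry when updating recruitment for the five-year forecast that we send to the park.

Most newcomers divide lambs by the ewe column and assign the result to breeding females. That usually underpredicts lambs, because the column hides a variable, unknown number of yearlings of both sexes, even when others were listed separately.

1. Compare female yearlings with 0.5 × last September's lambs × SL. With similar coverage, repeated shortfalls suggest mislabeling, although this evidence is indirect.

2. Set R = lambs / (ewes + all three yearling columns). Calling a yearling a ewe cannot change this sum.

3. Enter the top row as [R × SL, 0.5 × R × SY, 0.5 × R × SA], taking R from the end of the time step. The 0.5 selects daughters. The lamb entry is doubled because its survivors will be yearlings and must also represent their male counterparts in the denominator. This is bookkeeping for nonbreeders.

4. Keep the doubling unless independent data show that we encounter yearling sexes unequally. In that case, the factor is one plus males per female.

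5. Test a hypothetical herd to catch coding errors. With 90 adult ewes, 15 yearlings per sex and 48 lambs, R is 0.40. You should recover 0.5 × 0.40 × (90 + 30) = 24 daughters. Getting 21 means you forgot to double.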